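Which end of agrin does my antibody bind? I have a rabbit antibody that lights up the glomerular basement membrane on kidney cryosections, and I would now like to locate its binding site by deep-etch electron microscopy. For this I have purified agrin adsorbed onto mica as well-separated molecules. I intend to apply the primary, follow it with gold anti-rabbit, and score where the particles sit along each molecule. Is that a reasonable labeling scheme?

Yes, go ahead with those two layers.

Agrin can be troublesome when it is embedded in intact basement membrane. There, gold secondaries may label sparsely despite excellent fluorescence, most likely because they struggle to enter the cross-linked network. The remedy in tissue is to follow the primary with an unconjugated bridging antibody and then gold directed against the bridge's species.

Your molecules lie separately on mica, so there is no network to penetrate. Adding a bridge could move the particle a further 10–15 nm from the very site you want to locate.

Block with BSA, incubate with the primary, wash, and apply the gold anti-rabbit. Wash again, fix, and make your replicas as usual. Titrate the reagents against a no-primary sample so that few stray particles land beside molecules by chance.

Score only isolated molecules whose ends you can tell apart. Even two antibodies put some distance between epitope and gold, so assign the site to an end or broad region without claiming an exact position.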